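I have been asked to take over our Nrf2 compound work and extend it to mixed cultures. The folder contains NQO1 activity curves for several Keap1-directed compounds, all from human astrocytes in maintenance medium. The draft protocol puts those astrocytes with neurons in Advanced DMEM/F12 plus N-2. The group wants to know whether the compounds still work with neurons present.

Fold inductions like these come from dividing treated activity by vehicle activity, so they depend on how much room the medium leaves above baseline. This neuronal base can use up that room by activating astrocytic Nrf2 itself. I would then see essentially no induction, however many wells I ran, and might wrongly blame the neurons.

So I need astrocytes alone first, at the planned density and exposure time, in maintenance medium, the draft medium and Neurobasal/B-27. Each gets vehicle or 10 nM CDDO-Me for about 30 hours. After checking assay linearity, I will divide each vehicle reading by the maintenance vehicle reading, and each treated reading by its own vehicle. A high first ratio with a second near 1 suggests a ceiling. Nrf2 siRNA, against a non-targeting control, will test whether the rise depends on Nrf2.

If so, I will swap the base before touching supplements. Neurobasal/B-27 comes first, although its support is thin and covers only astrocytes alone with 20 mM added KCl. Replicate numbers can wait until I have confirmed neuronal differentiation and co-culture induction.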